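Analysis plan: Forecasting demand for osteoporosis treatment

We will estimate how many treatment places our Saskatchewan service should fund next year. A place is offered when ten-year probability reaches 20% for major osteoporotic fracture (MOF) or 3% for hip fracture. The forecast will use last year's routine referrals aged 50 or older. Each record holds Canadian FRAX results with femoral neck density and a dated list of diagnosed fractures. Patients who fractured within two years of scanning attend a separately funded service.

We will rescale each patient's probabilities by fracture history before counting eligible patients. FRAX treats prior fracture as yes or no, which leaves risk too low after clinical vertebral or multiple fractures. Raw scores would therefore fund too few places.

We will count distinct, clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet, and confirm that prior fracture was entered for anyone with at least one. Patients with two or more will have MOF multiplied by 1.3 and hip probability by 1.7, whether or not the spine was involved. Those whose only fracture was a clinical vertebral one will have just MOF multiplied by 1.3. Everyone else, including those with a lone hip fracture, will keep their scores.

Demand will be the number then meeting either threshold. With multiple fractures, eligibility effectively starts at raw scores near 15.4% MOF or 1.8% hip.

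The factors have not been externally validated, and the hip factor is imprecise. We will therefore repeat the forecast unadjusted, and with hip factors of 1.3 and 2.1.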